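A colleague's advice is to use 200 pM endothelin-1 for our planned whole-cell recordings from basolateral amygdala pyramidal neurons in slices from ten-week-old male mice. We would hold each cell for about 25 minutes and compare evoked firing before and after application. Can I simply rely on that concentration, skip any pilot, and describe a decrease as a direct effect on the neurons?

You can adopt the concentration without a dose-finding pilot. In exactly your preparation, 200 pM slows firing and increases the current needed to reach threshold, while 1 nM shuts evoked firing off. Recordings also appear to last beyond half an hour at the lower dose, with constriction and instability showing up from 1 nM, although those observations are more tentative.

You still need to show that each recording is sound. Follow series resistance, input resistance and resting potential, and keep a vessel in view, since 200 pM hasn't been shown to leave vessels alone. Deliver 500 ms pulses at 0, 100, 200, 300, 400 and 500 pA before and during application.

Leave out the word "direct." The partial suppression requires ETB receptors, but which cell type carries the relevant ones remains open.

A pilot becomes necessary if you want to interpret nanomolar silence, which requires still tissue, a healthy cell and recoverable spikes. For your present question, go ahead at 200 pM with that monitoring, and report any decrease as reduced excitability.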